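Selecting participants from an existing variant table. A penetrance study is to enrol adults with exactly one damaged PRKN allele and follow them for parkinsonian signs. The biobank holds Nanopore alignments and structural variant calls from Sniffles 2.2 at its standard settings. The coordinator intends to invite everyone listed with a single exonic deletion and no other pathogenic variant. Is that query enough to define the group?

**Problem.** The query can admit people with two damaged alleles, which would inflate the apparent risk to carriers. Sniffles can keep one large PRKN deletion while its coverage filter removes a larger one on the opposite allele. An event of roughly 250 kb can vanish this way, and smaller sizes are not guaranteed safe.

**Fix.**

1. Return to each candidate's alignment and rerun with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, which recovers the discarded deletion.
2. Some added calls could be spurious, so require a depth change and reads crossing the junction in IGV.
3. Plot depth across PRKN and its flanks, divided by the diploid baseline. Look for stretches near 0.5 (heterozygous deletion), 1.5 (duplication) or 2 (triplication), and compare them with both call sets.
4. Confirm unmatched shifts by MLPA or optical mapping. Choose mapping to find large gains, which can escape both tuning and realignment, or to assign two deletions to alleles, which MLPA cannot do.

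**Enrolment.** Mark all candidates as undetermined, and invite those who still have one affected allele after these checks.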